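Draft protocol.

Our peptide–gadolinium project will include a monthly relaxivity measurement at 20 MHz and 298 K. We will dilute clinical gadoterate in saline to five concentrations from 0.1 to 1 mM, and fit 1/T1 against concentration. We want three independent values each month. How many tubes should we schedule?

Comments. Replication cannot remove the bias from a wrongly imposed constant, which simply lodges in the fitted result. Similarly, a pollution model that sets gas combustion to zero can overstate garbage burning, probably by reassigning shared markers.

With peptide chelates, apparent self-association can double r1 across two decades and push a single slope above the dilute value. That needs molecules that associate. Gadoterate carries no peptide and remains unassociated at these concentrations, so the ordinary slope serves, and eighteen tubes will do.

1. Prepare three independent series, each with five concentrations and a saline blank.
2. Equilibrate the tubes at 298 K and measure T1.
3. Fit one line per series, and report the mean slope and standard deviation.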